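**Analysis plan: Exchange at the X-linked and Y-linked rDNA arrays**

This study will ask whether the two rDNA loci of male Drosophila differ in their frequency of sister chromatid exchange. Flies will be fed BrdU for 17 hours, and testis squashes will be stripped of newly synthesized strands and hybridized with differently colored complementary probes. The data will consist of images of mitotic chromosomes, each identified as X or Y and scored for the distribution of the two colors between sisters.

CO-FISH signals identify parental strands only when BrdU-directed digestion is the sole source of single-stranded DNA. The customary 45% acetic acid squash fixative can violate this condition within 4–5 minutes, probably by introducing breaks from which exonuclease III degrades either strand. Scoring such slides could add spurious exchanges or mask genuine ones.

1. Only testes fixed for 4–5 minutes in **13% acetic acid/4% formaldehyde** will enter the analysis. Each milliliter will contain 130 µL glacial acetic acid, 620 µL water and 250 µL 16% formaldehyde.
2. Because this concentration is supported by practical use alone, every batch will include BrdU-free testes subjected to all treatments. A batch will qualify only if these show essentially no hybridization.
3. A failed batch will be replaced after lower acid concentrations have been tested for a blank control and interpretable morphology.
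4. In qualifying batches, colors confined to opposite sisters will indicate no exchange, and a reciprocal switch will indicate an exchange.
5. For each locus, frequency will be calculated as exchanged chromosomes divided by scorable chromosomes, with flies treated as the biological replicates.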